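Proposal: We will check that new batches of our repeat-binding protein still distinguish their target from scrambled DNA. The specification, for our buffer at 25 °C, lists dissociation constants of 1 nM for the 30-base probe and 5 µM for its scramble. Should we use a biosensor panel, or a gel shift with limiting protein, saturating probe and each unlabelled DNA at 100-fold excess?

Review: Flooding a limited binding partner with a rival can hide a real preference. That is why an uncharacterised protein whose shift vanishes needs direct measurements on both strands, the duplex and scrambles before anyone calls it nonspecific.

However, the rival's excess must approach or exceed its disadvantage in affinity. Your scramble is 5,000-fold weaker and only 100-fold more abundant. A sound batch should retain about 1/(1 + 100/5,000), or 98%, of its shift, while unlabelled probe should leave about 1%. Those outcomes are easily distinguished. Use the ordinary gel shift, and pass batches that show this pattern.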